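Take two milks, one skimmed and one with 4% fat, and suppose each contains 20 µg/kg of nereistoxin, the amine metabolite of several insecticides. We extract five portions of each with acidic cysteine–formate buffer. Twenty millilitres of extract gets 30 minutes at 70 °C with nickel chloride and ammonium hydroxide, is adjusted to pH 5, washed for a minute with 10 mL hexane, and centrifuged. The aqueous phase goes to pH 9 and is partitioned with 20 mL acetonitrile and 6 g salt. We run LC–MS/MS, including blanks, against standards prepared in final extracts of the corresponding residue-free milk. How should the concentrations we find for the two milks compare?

For the milks to differ, some step has to lose nereistoxin, or alter its signal, in a way that depends on fat. In the acidic extraction it is a small, protonated amine, so it should enter the water and leave little in the cream or precipitated protein. Cysteine may open its disulfide ring, while the alkaline nickel treatment favours the closed form. Incomplete reclosure or evaporation of the warm free base could cost some recovery, so keep the tubes capped. However, both milks have similar protein and the same excess of reagents, so those losses should be similar.

The hexane wash is the obvious place where it might leave with the fat. At pH 5, though, it is roughly two or more units below its pKa, leaving about 1% or less uncharged. To lose even 10% into 10 mL of hexane from about 20 mL of water would require an overall distribution ratio near 0.2, which is unlikely for a mostly ionised compound whose free base is only modestly lipophilic. Any remaining fat, a few tenths of a gram at most for typical portions, would barely change the hexane's solvent properties, so the difference between milks would be smaller still.

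At pH 9 the amine becomes mostly neutral and is salted into acetonitrile. Some stays in the brine, but the fat has largely gone, so that share should match. Remaining milk components could suppress ionisation differently, which your standards in each milk's own final extract account for. Those standards do not correct earlier preparation losses.

You should find essentially the same concentration in both milks, near 20 µg/kg or somewhat below it according to their shared recovery, with no appreciable deficit in the 4% milk.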